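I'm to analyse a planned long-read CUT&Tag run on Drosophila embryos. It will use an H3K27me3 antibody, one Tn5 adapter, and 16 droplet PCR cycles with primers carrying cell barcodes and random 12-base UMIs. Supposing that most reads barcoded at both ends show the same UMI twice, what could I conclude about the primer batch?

Agreement between labels measures their diversity only if they were drawn separately. These strands have complementary ends, so they can bend back, and one end probably acquires its label by copying the other. With the shared adapter doing the pairing, a single primer could account for both UMIs. Applying chance odds of one in 17 million would have me condemn perfectly good primers.

So matching alone would tell me nothing against the batch. It's expected in about 80% of dual-barcode reads on one mammalian setup, and should carry over to flies, though the share may move. I'll check that matched UMIs vary widely between reads, that shuffling within cells removes nearly all matches, and that inserts align once, with no reverse-complement repeat. If those hold, I'll keep the reads as normal products and use their paired tags to correct sequencing errors.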